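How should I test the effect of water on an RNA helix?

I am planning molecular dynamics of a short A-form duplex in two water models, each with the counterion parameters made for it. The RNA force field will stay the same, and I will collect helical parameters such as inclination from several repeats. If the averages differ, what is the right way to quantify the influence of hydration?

Your two setups differ in their ions as well as their water, so subtracting them will not isolate hydration. This matters in practice. For an alternating CG duplex with OL3 and K⁺, the SPC/E setup gives about 1–2° more inclination than the TIP3P setup, and much of that comes from the ion parameters. In other systems, don't presume which part dominates.

Whenever the gap exceeds the spread of your repeats, run each water with the other's ions too. Keep box size and ion numbers the same in all four combinations. A workable choice is 1 μs each, averaging inclination without the two outermost base pairs at either end.

Label the original setups A and B, and let I(w,p) be inclination in water w with ions p. Then calculate:

Ion effect = [I(A,A) − I(A,B) + I(B,A) − I(B,B)]/2

Water effect = I(A,A) − I(B,B) − ion effect

Write it up as hydration if inclination stays with the water, and as an ion effect if it travels with the ions. Name both if it lands in between or the swaps disagree beyond noise.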